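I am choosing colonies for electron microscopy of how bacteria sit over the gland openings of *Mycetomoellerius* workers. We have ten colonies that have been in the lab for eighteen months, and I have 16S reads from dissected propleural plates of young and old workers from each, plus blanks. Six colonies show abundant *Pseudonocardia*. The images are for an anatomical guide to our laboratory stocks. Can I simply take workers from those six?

Yes, you can. Time in the lab matters when a detection is used to say what a species carries in the wild. Captive ants can acquire cuticular Actinobacteria, including *Pseudonocardia*, and the persistence of native strains in *Acromyrmex* cannot be assumed for your genus. Your guide, however, describes the laboratory stocks themselves, so the ants you sequenced are exactly the population of interest. Wherever the bacteria first came from, they are there now. Whole-ant extracts would have left open whether the reads came from similar gut bacteria, but you sequenced the surface you will image.

I would proceed in the ordinary way.

1. Compare each of the six colonies with the blanks, and confirm that its *Pseudonocardia* signal stands well clear of them. It does not have to make up most of the reads.
2. Rank the colonies by how consistently their workers test positive, and use several of the best so that the guide does not rest on one nest.
3. Collect newly emerged workers and foragers from each, because bacterial cover changes with age. Do this soon, while the sequencing still reflects the colonies.
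4. Fix the specimens by your facility's standard protocol, handling them gently to keep the bacterial layer in place. Clean the plates of a few additional workers to expose the openings beneath.
5. Prepare workers of matching ages from the other four colonies for comparison.
6. Save plates from nestmates collected on the same day, in case an image and the earlier reads disagree. Filaments and white blooms do not identify a genus, so base any names on the sequencing.
7. Label each image with its colony, worker age, body site and time in culture.

You do not need new field collections for this guide, so go ahead and book the microscope.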